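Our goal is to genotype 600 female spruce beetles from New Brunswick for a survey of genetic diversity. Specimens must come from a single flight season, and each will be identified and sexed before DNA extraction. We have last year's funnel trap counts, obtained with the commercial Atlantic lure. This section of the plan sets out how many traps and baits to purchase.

Bait the traps with MCOL, seudenol and spruce terpenes, leaving out frontalin. This blend follows what eastern beetles produce, whereas the frontalin-based Atlantic lure is mismatched despite its name. Expect roughly four to ten times the catch, so budgeting from last year's counts would greatly inflate the order.

Calculate traps as 600 divided by expected females per trap, assuming that about a quarter of the catch is female. A planning figure of 100 beetles per trap gives 24 traps. Evidence for the gain is geographically narrow, so compare both lures early in the flight and keep spare traps ready.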